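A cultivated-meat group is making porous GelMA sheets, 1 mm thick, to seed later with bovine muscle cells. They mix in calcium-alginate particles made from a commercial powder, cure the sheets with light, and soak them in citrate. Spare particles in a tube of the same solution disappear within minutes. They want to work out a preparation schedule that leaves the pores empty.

Removal requires two events: citrate captures calcium, and the freed chains diffuse out. The tube tests only the first. The second takes roughly L²/D, where L is half the thickness and D is diffusivity within GelMA. The network probably lowers D sharply for long chains, so 170 kDa alginate can linger for days. Therefore, shorten it before making particles. Stir a covered 20 mg/mL solution at 80 °C for three days, targeting about 16 kDa, and allow 48 hours of leaching. Outcomes differ among laboratories, so check sheet centers using fluorescein-labeled alginate.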